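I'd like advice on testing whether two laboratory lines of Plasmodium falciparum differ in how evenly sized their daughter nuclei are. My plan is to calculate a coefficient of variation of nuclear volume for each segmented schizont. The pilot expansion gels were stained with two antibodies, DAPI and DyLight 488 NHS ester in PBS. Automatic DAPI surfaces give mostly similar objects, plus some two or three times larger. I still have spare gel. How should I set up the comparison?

Those large objects may be merged nuclei, which would inflate your variation, so fix the segmentation first. Stain spare gel with 10 µg/mL ester diluted in 3% bovine serum albumin/PBS. Albumin in the dye bath reveals nuclear and cell membranes, whereas PBS alone favours dense organelles. Subtract this channel from DAPI, threshold automatically and rebuild the surfaces.

Validation of this approach is sparse, so compare both diluents on one gel and check for rims, false splits and erosion. Then calculate your coefficients and compare the lines, treating independent cultures as replicates.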